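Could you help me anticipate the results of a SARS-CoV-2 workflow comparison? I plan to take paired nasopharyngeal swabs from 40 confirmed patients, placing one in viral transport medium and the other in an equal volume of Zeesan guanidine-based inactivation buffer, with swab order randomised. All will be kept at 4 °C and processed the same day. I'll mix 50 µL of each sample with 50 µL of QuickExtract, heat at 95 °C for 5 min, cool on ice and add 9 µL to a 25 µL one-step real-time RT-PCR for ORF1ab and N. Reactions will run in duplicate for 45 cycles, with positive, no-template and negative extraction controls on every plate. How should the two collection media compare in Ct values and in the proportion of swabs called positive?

The two arms differ in what reaches the enzymes as well as in how they preserve virus. With no purification step, each reaction receives 4.5 µL of collection medium, or 18% of its volume. I don't know Zeesan's exact formulation, but guanidine inactivation buffers are typically in the molar range. A stock of 1–4 M would leave roughly 0.2–0.7 M in the reaction, whereas reverse transcriptase and Taq commonly begin to suffer at tens of millimolar to around 0.1 M. Heating does not remove guanidine, and neither does QuickExtract.

Equal volumes and paired swabs won't cancel this, because transport medium is mostly buffered salts and protein and is far better tolerated. Guanidine may protect RNA better, but that gain should be small with same-day processing at 4 °C and cannot rescue inactive enzymes. Your controls could also all pass, since the positive control presumably contains no Zeesan buffer.

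I would expect most transport-medium swabs to be positive, with misses mainly at low viral loads. The Zeesan swabs will probably fail to amplify in most or all cases, with any positives appearing many cycles late. That would reflect incompatibility with direct RT-PCR and say little about how much RNA was collected. Before recruiting, spike equal amounts of viral RNA into reactions containing each processed medium, neat and serially diluted, with an internal amplification control. To compare the media themselves, purify both arms on columns or beads. For the QuickExtract workflow, use transport medium, since diluting away the guanidine would cost sensitivity.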